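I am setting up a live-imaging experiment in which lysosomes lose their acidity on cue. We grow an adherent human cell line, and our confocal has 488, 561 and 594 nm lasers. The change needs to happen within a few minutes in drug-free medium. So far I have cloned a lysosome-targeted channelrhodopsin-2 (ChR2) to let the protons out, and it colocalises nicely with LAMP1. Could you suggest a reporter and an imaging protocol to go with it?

Change the opsin first: use the lysosome-targeted chloride pump NpHR3.0. Although ChR2 conducts protons, activating it in HEK293T lysosomes makes them more acidic within a couple of minutes. It raises their pH only when V-ATPase is blocked, and your drug-free medium leaves that pump running. One unproven explanation is that cations leaving through the channel relieve the voltage that restrains the pump, so pumping outruns the leak.

1. Coexpress mCherry-tagged lysosomal NpHR3.0 with lysosomal pHluorin, and confirm their location.
2. Prepare cells expressing only the tag and reporter, to be illuminated identically. Add plasma-membrane and nonconducting opsin controls to test whether location and ion flow matter.
3. Record a baseline with dim 488 nm light, then stimulate at 594 nm while you continue imaging.
4. Subtract background and divide each lysosomal reading by its prestimulation value to obtain F/F0. Rising pH should brighten pHluorin progressively over one to three minutes.
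5. Reduce the laser to the lowest power that gives a clear response while the tag-only cells stay flat.
6. For a slower functional check, measure DQ-BSA degradation, which should fall.

Your ChR2 construct can still serve as an acidifying comparison. Stimulate it at 488 nm and read pHrodo Red dextran, loaded at 10 µg/ml for six hours and chased for one, because imaging pHluorin would open the channel. Bear in mind that pHrodo brightens as pH falls. If its direction puzzles you, repeat a test dish with bafilomycin A1, where a reversal implicates V-ATPase.

These directions rest on limited evidence from one cell line, so confirm them in yours before interpreting anything downstream. Calibrate before quoting pH units, and measure how long the shift lasts if that matters to you. The controls will not separate pH from accompanying changes in voltage or other ions.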